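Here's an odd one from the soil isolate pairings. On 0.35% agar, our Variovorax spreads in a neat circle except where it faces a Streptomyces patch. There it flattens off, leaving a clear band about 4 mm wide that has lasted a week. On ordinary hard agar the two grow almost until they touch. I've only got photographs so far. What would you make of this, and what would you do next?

My best bet is that the Streptomyces releases something that stops or repels moving cells, since Variovorax grows close to it on hard agar. It could also be consuming the nutrients that draw the front outwards, or shifting the pH. An antibiotic remains possible, because production can differ between the two plates.

I'd start with the plates you have, then set up triplicates using the same medium at both agar concentrations.

- Check whether the band is empty, since clear soft agar can hide many live swimmers. Plate dilutions from it and from equally far beyond the free edge. Plentiful Variovorax in the band would favour stalled growth or movement over killing.
- Spot fresh Variovorax into the band and onto unused agar far from the patch. Growth without spreading suggests an effect on movement, while no growth suggests inhibition or starvation.
- Check the band's pH with a strip, and repeat on buffered medium if it has shifted.
- Examine cells from both edges by phase contrast. Normal swimming on the flattened side favours repulsion or a lost gradient.
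- Place plugs from the band ahead of a fresh front, alongside plugs from an uninoculated plate. Flattening points to a released compound (confirm with filtered liquid from the band, as plugs may carry cells), while closure of the original band after adding concentrated nutrients points to depletion.

If the plugs do nothing, they may hold too little compound. Grow the Streptomyces on cellophane for several days, peel it off and inoculate the agar, with and without added nutrients. Freeze both isolates now, since Streptomyces can lose traits on subculture.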